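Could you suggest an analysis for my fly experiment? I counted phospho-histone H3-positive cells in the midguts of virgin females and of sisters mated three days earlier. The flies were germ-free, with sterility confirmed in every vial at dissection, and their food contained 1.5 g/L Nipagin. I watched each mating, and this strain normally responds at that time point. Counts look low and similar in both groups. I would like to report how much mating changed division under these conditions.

Go ahead with the ordinary comparison. Average the counts within each vial, divide the mated mean by the virgin mean, and calculate a confidence interval using vials as replicates.

In conventional cultures, microbial slime on virgin food can stimulate division and conceal a mating response. Your flies remained germ-free, so that cannot explain your result, and extra Nipagin would serve no purpose.

Report the absolute counts alongside the ratio. If the interval excludes a meaningful change, conclude that mating had no appreciable effect under these conditions. Otherwise, call the result inconclusive.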